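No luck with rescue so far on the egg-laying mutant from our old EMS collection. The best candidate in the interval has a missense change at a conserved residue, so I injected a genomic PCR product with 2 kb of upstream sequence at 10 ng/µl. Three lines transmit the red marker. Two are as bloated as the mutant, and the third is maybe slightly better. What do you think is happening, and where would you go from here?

My best bet is that the candidate is a linked bystander, since EMS leaves plenty of convincing missense changes, but these lines don't exclude it. The fragment could lack regulatory sequence, the arrays could express poorly, or the allele could be dominant. I'd count the third line as negative for now.

1. Score it properly. Pick about 30 red and 30 nonred L4 siblings per line and count retained eggs blind around 30 hours later. Mosaicism can make real rescue look slight.
2. Check heterozygotes from a cross to wild type. Many egg-laying mutants are dominant or semidominant, and extra wild-type copies often won't rescue those.
3. If it's recessive, test complementation against a null allele, if available. Failure to complement strongly supports your gene.
4. Correct the change by CRISPR in the mutant, and ideally recreate it in wild type. This is the decisive test, and it works regardless of dominance, so order the reagents now.

If correction restores laying and you still need rescue, try a fosmid or a longer, sequence-verified clone including the introns and downstream region. Check whether the gene sits in an operon, because its promoter could be well beyond your 2 kb.

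If correction does nothing, sequence pooled mutant F2s from a backcross and revisit the interval, including deletions, splice changes and known egg-laying genes.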